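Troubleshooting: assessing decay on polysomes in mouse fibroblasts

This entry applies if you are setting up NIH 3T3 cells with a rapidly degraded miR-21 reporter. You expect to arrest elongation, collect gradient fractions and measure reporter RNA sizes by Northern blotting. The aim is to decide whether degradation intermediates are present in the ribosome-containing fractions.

Possible problem: The blot may show intact reporter and little else. This does not exclude bound intermediates. In Drosophila S2 cells, an unstable microRNA reporter yields faint fragments with just emetine, and prominent ones when transcription is halted shortly beforehand. Treat this as something to test in fibroblasts.

Likely cause: Continued synthesis keeps full-length RNA dominant.

First remedy to try: Apply actinomycin D at 5 µg/mL for roughly one reporter half-life, then emetine at 100 µg/mL for ten minutes. Verify the polysome profile against untreated cells. Use separate 5′ and 3′ coding-region probes and a seed-site mutant control. RNA lacking its 5′ end shows only with the 3′ probe.

Interpretation: The amount generated during emetine exposure is undetermined. Test shutoff and vehicle, each with emetine for ten minutes or only at fast, cold lysis, and confirm that polysomes survive. Label fragments requiring the incubation emetine-dependent, which covers both formation and preservation.

Action: Use vehicle if it shows fragments clearly. Failing that, retain shutoff if it consistently improves the fragment-to-full-length ratio. If every condition is blank, change the interval or move to a ligation assay.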